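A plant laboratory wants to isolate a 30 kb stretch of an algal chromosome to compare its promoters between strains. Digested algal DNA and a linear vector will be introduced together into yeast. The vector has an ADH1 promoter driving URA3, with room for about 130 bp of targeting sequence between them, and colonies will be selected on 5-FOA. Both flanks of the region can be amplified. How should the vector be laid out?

A hasty design would treat 130 bp as the limit on homology, risking no captures. Consider how colonies arise. End joining reunites promoter and URA3, causing death on 5-FOA, so only their spacing must stay short. Recombination discards everything between the arms, allowing survival wherever the arms enclose the cassette. It follows that the arms can be long if they lie outside it. Place about 1 kb of each flank, in genomic orientation, on either side of the whole cassette, and cut between promoter and gene. Practical evidence is sparse, so confirm captures by PCR.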